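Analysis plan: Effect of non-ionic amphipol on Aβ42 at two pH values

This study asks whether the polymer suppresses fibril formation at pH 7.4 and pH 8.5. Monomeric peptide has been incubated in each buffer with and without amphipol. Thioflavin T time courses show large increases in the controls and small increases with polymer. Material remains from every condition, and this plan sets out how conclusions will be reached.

A fibril contributes to thioflavin fluorescence only where dye can bind it. Amphipol added to monomer can leave fibril growth extensive but faintly reported, perhaps by coating the surface. Similarly low signals come from detergent-formed oligomers that the polymer keeps fibril-free. Imaging will therefore decide the primary outcome. Existing evidence is qualitative and limited to pH 9, so each buffer will be assessed separately.

Once controls have formed fibrils, time-matched samples and polymer-only blanks will undergo negative-stain electron microscopy. Several fields per grid will be scored for fibril abundance and adhering particles.

Weak fluorescence with many fibrils will be classified as under-reporting. Weak fluorescence without fibrils will support suppression, and the soluble species will then be characterized by size exclusion chromatography and NMR.

Effect sizes will come from pelleting and a dye-free peptide assay, with the sedimented fraction defined as 1 − (supernatant concentration / total concentration). No percentage inhibition will be derived from fluorescence unless these independent measurements validate it for that mixture.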